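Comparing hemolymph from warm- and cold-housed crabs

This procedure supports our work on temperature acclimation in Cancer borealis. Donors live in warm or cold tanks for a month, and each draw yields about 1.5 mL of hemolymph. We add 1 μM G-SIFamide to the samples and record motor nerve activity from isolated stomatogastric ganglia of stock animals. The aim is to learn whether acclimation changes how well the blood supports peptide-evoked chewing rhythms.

1. Assign every ganglion one donor group by lot. Peptide in hemolymph leaves the gastric mill circuit largely unresponsive for hours, so testing both groups in one ganglion handicaps the second.
2. Desheath, cut descending inputs, and rest for 30 minutes. Build a 300–500 μL well, since samples are too small to superfuse.
3. Record 15 minutes each in saline and in saline with 1 μM peptide, then wash for 60–90 minutes. This control does not measurably desensitize.
4. Record 15 minutes in hemolymph alone, then 15 with peptide added. Handle all incubations alike, because static wells warm.
5. End data collection there. Continued pyloric responses cannot justify reuse, as they survive desensitization.
6. Identify the rhythm by inferior cardiac bursts of one second or longer, accompanied by pyloric pauses and coordinated gastric activity. Requiring lateral gastric/dorsal gastric alternation misses real rhythms.
7. Skip one minute, classify four 200-second segments, and report each ganglion's rhythmic fraction, because its segments are correlated.

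Carryover is untested with acclimated donors. Check it by washing and repeating the last application, outside the main analysis.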